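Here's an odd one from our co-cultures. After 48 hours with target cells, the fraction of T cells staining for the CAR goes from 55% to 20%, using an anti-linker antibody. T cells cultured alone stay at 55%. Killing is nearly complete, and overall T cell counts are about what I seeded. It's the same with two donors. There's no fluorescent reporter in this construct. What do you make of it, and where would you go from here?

Most likely the CAR T cells are still there and have internalised their receptor after engaging antigen, which fits good killing with steady counts. Bound or shed antigen could also be masking the linker. Real loss, through activation-induced death or fratricide after picking up target antigen, is less likely, though proliferation could hide it.

I'd wash the cells, remove any remaining targets and rest them in your usual cytokines, then restain at 24, 48 and 72 hours with counting beads and a viability dye. A rebound towards 55% without much division argues for reversible loss of staining.

For a same-day answer, compare surface staining with staining after permeabilisation, using T cells cultured alone as the control. Recovering the missing positives supports internalisation, although a negative result could just mean the CAR was degraded. To test masking, preincubate the control cells on ice with soluble antigen or co-culture supernatant, and switch detection reagent if staining drops. Add CD137 too, since high expression among apparently CAR-negative cells suggests they recently signalled through one.

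Save pellets from both conditions for vector copy number, assuming an integrating construct. Unchanged copies per T cell mean the transduced cells survived, whereas a fall to about a third means real loss. In that case, check annexin V and target antigen on the T cells at 4 to 24 hours.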